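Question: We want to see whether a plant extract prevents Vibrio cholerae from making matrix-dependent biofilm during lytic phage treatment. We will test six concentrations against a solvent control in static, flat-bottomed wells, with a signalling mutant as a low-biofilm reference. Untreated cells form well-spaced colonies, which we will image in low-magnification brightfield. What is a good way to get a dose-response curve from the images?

Best answer: You are about to infer what objects are from their contours. That overestimates the target whenever another process builds something similar. In bird tissue, a vessel stuffed with small parasites can be logged as one giant parasite, because the vessel wall looks like its capsule.

Your giant would be a mass of cells with no matrix. Phage lysis can produce large aggregates in matrix-deficient strains, including signalling mutants, although wild type doesn't form them. A loose threshold could therefore push your low reference upward. I'd suspect the same of wild type once an extract blocks its matrix, though that needs checking. An effective dose could then appear useless.

Add a true matrix-synthesis knockout, with and without phage, from start to finish. Your signalling mutant can't define a false positive, since it may still make some matrix. Pick the area cutoff that discards the infected knockout's aggregates and keeps full-grown untreated colonies, then hold it constant across doses. Plot summed intensity from the retained objects, list the aggregates separately, and stain for matrix at a few doses to verify the trend.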